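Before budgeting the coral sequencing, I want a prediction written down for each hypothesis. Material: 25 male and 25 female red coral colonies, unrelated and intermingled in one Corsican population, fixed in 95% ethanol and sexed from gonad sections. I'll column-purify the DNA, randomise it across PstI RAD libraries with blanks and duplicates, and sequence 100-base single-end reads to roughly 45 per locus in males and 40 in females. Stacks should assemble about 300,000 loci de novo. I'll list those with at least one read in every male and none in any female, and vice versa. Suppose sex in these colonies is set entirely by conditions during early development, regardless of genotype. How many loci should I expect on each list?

Screening 300,000 loci invites chance matches, but each must split all 50 colonies perfectly. If genotype is unrelated to sex, a locus detected with probability p does so with probability p^25 × (1 − p)^25. This peaks at p = 0.5, at roughly 10^-15. Even with every locus at that worst-case frequency, I'd expect only about 3 × 10^-10 per list. Unrelated, intermingled colonies and randomised libraries give ancestry and batch no reason to track sex, and 45 versus 40 reads is far too small a difference to erase a locus from every female.

My prediction under environmental determination is zero male-specific and zero female-specific loci.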